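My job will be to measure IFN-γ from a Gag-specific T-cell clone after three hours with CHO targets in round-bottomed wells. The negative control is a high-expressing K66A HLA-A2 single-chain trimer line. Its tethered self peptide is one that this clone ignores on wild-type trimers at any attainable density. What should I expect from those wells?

At first glance, I am trusting a single substitution to silence an abundant molecule before a very sensitive detector. That goes wrong when there is an activity to begin with and some fraction survives. With a cognate peptide, K66A can leave some activation, probably because T cells need so little ligand. There I would choose V152E and validate it.

Here, however, the unmutated complex is already nonstimulatory. There is no recognition for K66A to remove incompletely, so there is no remainder to amplify. Even its tendency to lower the display of some trimers would only mean less of something that the clone ignores. I expect background IFN-γ, and I'll use the control as planned.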